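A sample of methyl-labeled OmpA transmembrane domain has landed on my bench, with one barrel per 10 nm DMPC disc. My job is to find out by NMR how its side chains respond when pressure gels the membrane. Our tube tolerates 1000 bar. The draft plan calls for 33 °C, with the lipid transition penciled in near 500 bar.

That figure describes empty discs. One embedded barrel can add roughly 600–650 bar, as though the lipid melted 10 °C lower. I therefore expect 60 × (33 − 25) + 625 ≈ 1100 bar, which I cannot reach. Working at 25 °C should bring it to around 600 bar.

Since offsets may differ between proteins, I will follow acyl-chain intensity against pressure in this very sample and assign phases from its inflection. Beyond that point, the two innermost lipid shells probably remain disordered, although the evidence for that comes from simulations.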